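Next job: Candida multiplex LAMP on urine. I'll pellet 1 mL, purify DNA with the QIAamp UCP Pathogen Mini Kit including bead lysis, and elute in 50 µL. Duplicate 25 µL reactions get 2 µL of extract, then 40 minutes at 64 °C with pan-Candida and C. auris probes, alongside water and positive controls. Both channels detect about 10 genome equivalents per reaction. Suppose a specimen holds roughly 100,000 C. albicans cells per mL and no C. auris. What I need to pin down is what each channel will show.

Let's put the numbers up first. One millilitre gives us about 100,000 cells, and each reaction receives 2 of the 50 µL eluted, or 4%. With perfect recovery, that is about 4,000 cells' worth of DNA per reaction, some 400 times the detection limit.

Now we ask how the specimen differs from the material behind that limit. A positive control made from clean DNA has not been pelleted, broken out of a yeast wall or exposed to urine, so extraction losses and inhibition do not cancel between the two. To turn our result negative, though, they would together have to cost more than 99.7% of the effective template. Yeast pellet readily, bead beating deals with the wall, and discarding the supernatant and washing the column remove most urea and salts. The extract is also only 8% of the reaction. Even at a pessimistic 10% recovery, we have roughly 400 genome equivalents. Residual inhibition might delay the signal a little, but is very unlikely to push it beyond 40 minutes. These losses would matter at a few hundred cells per mL, far below our load.

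The other difference is that our specimen contains plenty of a related yeast, which the water control does not. Could that light up the C. auris channel? We would need the C. auris primers and probe to recognise C. albicans sequence, or substantial optical bleed-through. The species are well separated in sequence, a few thousand genomes is a modest load, and properly separated dyes should give little crosstalk. Nothing here points to either problem.

We should see the pan-Candida channel turn positive in both duplicates, comfortably within 40 minutes, while the C. auris channel stays at baseline. Water should be negative and the positive controls should amplify in their respective channels. We would report Candida detected and C. auris not detected.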